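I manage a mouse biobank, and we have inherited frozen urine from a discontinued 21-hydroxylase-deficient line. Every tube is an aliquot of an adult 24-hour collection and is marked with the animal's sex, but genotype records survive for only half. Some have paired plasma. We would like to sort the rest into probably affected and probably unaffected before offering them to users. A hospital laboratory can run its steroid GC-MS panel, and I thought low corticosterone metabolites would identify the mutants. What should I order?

Steroids in mouse urine carry more hydroxyl groups than human metabolism would lead you to expect. Your mutants will have accumulated progesterone, because adult mouse adrenals do not express CYP17A1, and its demonstrated urinary marker in males and females alike is a tetrahydroprogesterone with three further hydroxyls. Their likely positions are 6, 11 and 16. A fixed hospital panel may never record it.

Sorting by low tetrahydrocorticosterone would also make your normal males look affected, since it is undetectable in males regardless of genotype. Reserve it for corroborating female samples.

1. Divide the documented tubes into a development set and a validation set, each covering both sexes and genotypes.
2. Order full-scan acquisition of methyloxime-trimethylsilyl derivatives for the development set. Have males compared with males and females with females, matching age and storage history where possible. Insist that unidentified peaks be reported.
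3. Ask for a peak enriched in mutants that fits C21H34O5. Its derivative should weigh 366 + 29 + (4 × 72) = 683, allowing for one ketone and four hydroxyls. Predicted fragments lie at m/z 652 and 562, though the analyst must confirm them.
4. Have the retention index and full spectrum reviewed manually. The software could suggest tetrahydrocortisol, which has an identical formula.
5. Let the observed spectrum determine the quantifier and qualifier ions. Without authentic reference material, accept a tentative identity and semiquantitative values.
6. Fix a threshold for each sex, try it blind on the validation set, and compare the calls with progesterone in the paired plasma.
7. If the thresholds hold, apply them to the undocumented tubes, leaving borderline samples unassigned.

Catalog the results as inferred phenotypes. Little is known about this marker across strains and ages, and its error rate has not been established, so your documented tubes are the essential check.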